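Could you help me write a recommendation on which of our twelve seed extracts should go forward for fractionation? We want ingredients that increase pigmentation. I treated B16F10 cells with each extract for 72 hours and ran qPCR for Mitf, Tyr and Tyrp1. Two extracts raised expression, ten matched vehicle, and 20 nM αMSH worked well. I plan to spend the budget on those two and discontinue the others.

Retest the ten with a trace of αMSH before committing the budget. B16F10 monocultures lack keratinocyte signals, so extracts that amplify those signals can look inactive. Your positive control supplies its own signal and cannot exclude this.

Titrate around 0.2 nM for the highest αMSH dose that does nothing alone. Add it together with each extract, and compare transcripts at 72 hours against that dose alone. Keratinocyte co-culture is an alternative. How often negatives turn positive is unknown, so list the ten as "no induction alone, potentiation untested" until you have checked.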